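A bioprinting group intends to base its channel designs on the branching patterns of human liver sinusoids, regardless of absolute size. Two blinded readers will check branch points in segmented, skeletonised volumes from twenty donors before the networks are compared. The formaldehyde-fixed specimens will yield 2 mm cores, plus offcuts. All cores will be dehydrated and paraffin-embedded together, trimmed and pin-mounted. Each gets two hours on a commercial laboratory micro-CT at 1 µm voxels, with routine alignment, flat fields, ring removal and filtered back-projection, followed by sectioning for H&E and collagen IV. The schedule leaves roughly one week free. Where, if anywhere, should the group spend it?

Sinusoids are roughly 5 to 10 µm across, so 1 µm voxels sample them adequately. Paraffin processing shrinks tissue, but shrinkage that leaves channels open preserves their connections, and absolute size is irrelevant here. Branching differs between periportal and pericentral regions and between people, but a 2 mm core spans about a lobule, and twenty donors allow individual variation to be seen.

Sampling a lumen finely, however, is different from distinguishing it from its surroundings. After embedding, the sinusoids contain wax and the neighbouring hepatocytes are infiltrated with the same wax. Both consist of light elements, leaving only a modest difference in X-ray attenuation. Unstained tissue can be imaged well with phase contrast at a synchrotron or on a suitably configured laboratory instrument, but success in paraffin varies between laboratories, and those arrangements are not interchangeable with a routine two-hour scan. A laboratory source delivers few photons to each micrometre voxel, so there is a substantial risk that noise will obscure the boundaries. Flat fields and ring removal cannot supply the missing contrast. Nor will all lumens look alike, since those retaining blood may resemble tissue and appear interrupted.

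Skeletonisation turns such gaps and spurious bridges into altered branching, the very property being measured. Two blinded readers could agree on the same faulty skeleton. Histology would expose the problem, but only after all the cores had been embedded, scanned and cut, when staining and rescanning them intact would be impossible. The offcuts allow that comparison beforehand without sacrificing a core.

The week should therefore go to an imaging pilot before the batch is embedded. Offcuts from a few donors, trimmed to 2 mm, should be processed either as planned or with a contrast stain such as phosphotungstic acid, scanned for two hours, segmented and compared with matching serial H&E and collagen IV sections. If unstained scans recover the lumens and junctions, the original protocol proceeds. If only stained scans do, and histology remains readable, the cores should be stained before embedding. If neither does, the cores should be held for phase-contrast imaging.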